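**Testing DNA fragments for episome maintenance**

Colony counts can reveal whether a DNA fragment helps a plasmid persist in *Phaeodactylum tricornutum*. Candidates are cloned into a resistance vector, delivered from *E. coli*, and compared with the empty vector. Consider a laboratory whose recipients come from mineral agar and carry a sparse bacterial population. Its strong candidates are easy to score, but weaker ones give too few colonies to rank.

Small counts have large relative sampling errors, so ranking improves with yield. Additional matings help, but cost labour and donor culture. A cheaper first step is to change the medium on which the recipients grow.

Spread the diatoms on ½×L1 containing 1% agar and 5% LB by volume, and illuminate them at 18°C for four days. Check for bacterial overgrowth, pool the harvest, and adjust to 5 × 10⁸ cells/mL. Use 200 µL for every candidate and control.

Expect about twice the harvest and about twice the exconjugants from a fixed number of recipients. Mineral agar seems sufficient for a photosynthetic organism, but it forfeits both gains. A change in diatom physiology may be responsible, although this is unproven.

Sparse resident bacteria do not cancel the advantage. Heavily contaminated stocks should first have their bacteria reduced, and then be tested on both media. Because the supporting evidence is narrow, a laboratory can confirm the gain by mating its positive-control vector with recipients from each medium at the same density.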